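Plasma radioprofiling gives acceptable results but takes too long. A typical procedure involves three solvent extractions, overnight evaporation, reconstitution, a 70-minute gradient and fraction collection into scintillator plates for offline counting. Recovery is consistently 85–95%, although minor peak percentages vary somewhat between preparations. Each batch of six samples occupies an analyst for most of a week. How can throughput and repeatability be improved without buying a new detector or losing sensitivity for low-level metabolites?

I would shorten the preparation and gradient but keep offline counting, which provides your sensitivity.

Start by counting each extraction separately, and drop the third if it adds only 2–3% with no distinct metabolites. Process samples in parallel with three volumes of acetonitrile and one pellet wash. Replace overnight drying with one to two hours under nitrogen at 30–35 °C, stopping short of dryness, since adsorption and incomplete redissolution are likely sources of variation. Dilute to near the starting mobile phase and check recovery again.

Next, transfer to a 25–30 minute gradient on a sub-2 µm column, or a core-shell column if pressure is limiting. Collect 4–6 second fractions, ideally into 384-well plates, and count overnight. Sharper peaks help preserve sensitivity, provided the column tolerates your injection load. Where individual time points are unnecessary, one AUC-weighted pool per subject saves the most work.

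Check the raw counts too, because 100 counts carry at least 10% uncertainty and 400 carry 5%. If duplicate injections of one extract vary as much as separate preparations, count longer or inject more, and fix the integration windows.

Compare both methods on one plasma pool in triplicate, checking recovery, column recovery and minor peak percentages. If a critical pair merges, flatten only that part of the gradient. A labile metabolite can convert into another during either workup without lowering recovery, so also compare metabolite-to-parent ratios by LC-MS in both extracts and in a freshly thawed aliquot, precipitated cold without evaporation.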